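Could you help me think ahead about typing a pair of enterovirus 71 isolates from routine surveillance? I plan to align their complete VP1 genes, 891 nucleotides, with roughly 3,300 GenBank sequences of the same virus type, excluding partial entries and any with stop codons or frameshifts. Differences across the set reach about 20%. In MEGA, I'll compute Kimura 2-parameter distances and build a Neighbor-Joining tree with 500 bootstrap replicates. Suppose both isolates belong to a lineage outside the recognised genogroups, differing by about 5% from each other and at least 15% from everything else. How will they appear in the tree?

The signal begins as differences along 891 nucleotides. The two isolates differ at about 45 positions, and each differs from every other sequence at about 134 or more. Complete VP1 genes of one virus type align with little ambiguity, so almost none of this is lost in alignment. Filtering could discard a close relative represented only by a partial entry, but that would affect a claim of novelty, without changing how the pair groups among the retained sequences.

Converting differences to distances is the next place where information could go missing, since repeated changes at one site are hidden. Kimura's model allows for these and for the excess of transitions, turning 5% into roughly 0.05, 15% into roughly 0.17 and 20% into roughly 0.24. It ignores rate variation among sites, so with changes concentrated at third codon positions it underestimates the longer distances. To break up the pair, however, the distortion would have to erase a threefold gap. A richer model would mainly stretch the long distances and widen that gap, although it might rearrange short, deep branches.

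Neighbor-Joining then converts distances to branches. It has no knowledge of genogroup labels and does not force a sequence into an existing cluster, so thousands of references will not absorb the pair. Long branches can attract each other, but that too chiefly affects the deep attachment point. Bootstrap resampling will retain ample sites uniting the two isolates in virtually every replicate.

The isolates should therefore appear as each other's closest relatives, with terminal branches averaging about 0.025 substitutions per site, on a long shared stem outside all recognised genogroups. Bootstrap support for the pair should be at or near 100%. Which genogroup lies next to them may be weakly supported, but their appearance as a distinct lineage, and a candidate new genogroup, should be clear.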